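When does a missing signal mean a missing thing? I have been reading about X-ray scattering, where a peak at 4.8 Å is the accepted signature of peptide β-sheets. Some fibrils lack it although infrared spectroscopy shows that they contain sheets, possibly because their strands pack obliquely.

Sugar analysis has a similar trap. Terminal galactose is scored by whether an enzyme clips it off, but zebrafish egg chains can end in one galactose joined to another, which resists the usual bovine enzyme. The sugar is scored absent while ordinary standards digest perfectly.

The mechanisms differ, yet each test responds to just one presentation of its target. Now for my own job.

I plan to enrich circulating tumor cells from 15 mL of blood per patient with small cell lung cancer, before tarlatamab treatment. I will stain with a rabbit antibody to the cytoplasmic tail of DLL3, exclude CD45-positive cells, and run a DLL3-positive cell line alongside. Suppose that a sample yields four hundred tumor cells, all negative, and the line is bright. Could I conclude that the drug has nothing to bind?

I too would be letting one feature speak for every form of a molecule, so a changed form would read as none. The tail is my 4.8 Å peak, and the cell line is my ordinary sugar standard, proving only that the reagent works on the familiar version. Tarlatamab binds the extracellular domain, so I could write off a potential responder, however many cells I counted.

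Altered splicing of the tail can apparently leave abundant cells negative in a tumor that still responds, though the mechanism is unproven. I would therefore write "cytoplasmic epitope not detected; tarlatamab binding undetermined". I will reserve enough pretreatment material to stain the extracellular domain on unpermeabilized cells, and to sequence the tail-encoding region alongside the positive line. Total transcript counts won't distinguish isoforms. Only with both domains negative and little transcript would I infer low expression in the sampled cells.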